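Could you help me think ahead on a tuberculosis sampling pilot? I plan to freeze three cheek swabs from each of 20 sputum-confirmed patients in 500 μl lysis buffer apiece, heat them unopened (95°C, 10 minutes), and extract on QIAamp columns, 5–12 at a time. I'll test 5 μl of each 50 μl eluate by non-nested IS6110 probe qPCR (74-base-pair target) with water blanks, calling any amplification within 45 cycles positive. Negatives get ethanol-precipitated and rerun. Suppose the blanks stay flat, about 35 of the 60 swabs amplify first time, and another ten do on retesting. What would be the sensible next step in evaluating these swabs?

Bacillary DNA must leave the swab, escape the cell, bind silica and elute. Some stays behind at each step, while heat fragmentation matters little for a 74-base-pair target. Only a tenth of the eluate enters the first reaction, so scarce targets can be missed. Precipitating the remainder offers up to ninefold more template before pellet losses and may remove inhibitors, making ten additional positives plausible.

DNA could also move between tubes during extraction or precipitation. Every batch contains only patient samples, and water added at the PCR stage cannot reveal that transfer. Contamination would need to be extensive to explain 35 initial positives, which is unlikely with small batches and flat blanks. It could more easily contribute a few late signals, especially when any amplification counts and negatives get a second chance.

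The result would support feasibility, with 58% of swabs positive initially and 75% after retesting, representing at least 15 of the 20 patients. The sensible next step is to measure specificity using swabs from people without tuberculosis, interleaved with patient swabs and unused swabs through the whole procedure, including precipitation of negatives. Report detection per patient, before and after retesting. If those controls stay negative, proceed to a prospective study of people with suspected tuberculosis.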